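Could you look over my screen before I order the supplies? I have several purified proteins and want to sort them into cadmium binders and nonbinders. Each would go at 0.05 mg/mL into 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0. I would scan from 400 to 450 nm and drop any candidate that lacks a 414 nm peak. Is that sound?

Your rule for dropping candidates could lose a real binder. Proteins can shift where this reagent absorbs, so dye might be released without a recognisable 414 nm peak. The shift is poorly documented and its size is unknown, which makes it worth testing directly.

Keep your recipe, but add SDS to a final 0.1% as a starting point. Lower concentrations can be less effective against the shift.

For each candidate, prepare 2 µM TPPS without cadmium, with and without your highest protein load. Make the same pair with SDS. Look at whether protein changes the height or position of the peak, and whether SDS brings it back. Also make sure that, in SDS, Cd–TPPS alone still peaks at 432 nm and a known binder gives a signal.

If those checks pass, run the screen and score gains at 414 nm against water and 0.1 mg/mL lysozyme. If any fails, use isothermal titration calorimetry instead. SDS may itself destroy a binding site by unfolding the protein, so make no important decision about a candidate until you have tested it free of dye and detergent.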